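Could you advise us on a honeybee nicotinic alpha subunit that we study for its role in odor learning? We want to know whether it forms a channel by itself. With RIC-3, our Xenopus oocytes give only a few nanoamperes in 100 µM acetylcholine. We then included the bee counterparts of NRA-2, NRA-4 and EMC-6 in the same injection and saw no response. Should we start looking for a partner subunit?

Split that mixture first. Helper effects do not simply add up, and a protein that works alone can lose its benefit in company. Prepare four groups: subunit plus RIC-3, and that baseline with each candidate separately. Keep even the supposed partners NRA-2 and NRA-4 apart. Record 12 to 15 oocytes per group on matching days, continuing to at least day three, and repeat the best condition with another frog. Retain a further helper only if it beats the best single addition. The evidence comes mainly from one nematode receptor, so this comparison will test whether it extends to bees.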